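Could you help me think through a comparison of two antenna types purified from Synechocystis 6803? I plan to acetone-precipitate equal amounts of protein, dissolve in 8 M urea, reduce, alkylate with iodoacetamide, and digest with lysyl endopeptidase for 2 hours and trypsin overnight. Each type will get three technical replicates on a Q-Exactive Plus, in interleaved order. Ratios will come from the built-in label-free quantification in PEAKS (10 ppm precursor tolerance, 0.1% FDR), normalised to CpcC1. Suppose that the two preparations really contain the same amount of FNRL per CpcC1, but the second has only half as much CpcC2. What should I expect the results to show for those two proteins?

The detail that matters is your normalisation to CpcC1. Equal total protein does not mean equal numbers of rods when two antennas differ in composition, so raw intensities may shift together. Dividing by CpcC1 removes that common shift and gives exactly the per-CpcC1 quantities you describe.

That leaves the question of whether PEAKS could create or hide a difference when it selects, matches and integrates peptides across runs. An individual peak can be misassigned, but such errors matter most for faint proteins represented by one or two peptides in crowded samples. Purified antennas are simple mixtures, and both linkers and FNRL should yield multiple unique, well-measured peptides. Each peptide is compared with itself between samples, so its ionisation efficiency largely cancels, while 10 ppm matching limits misassignment and interleaving spreads drift across both groups. To erase a twofold change, or invent one, several independent peptides would have to be wrong in the same direction across replicates, which is unlikely here.

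You should therefore expect a second-to-first ratio close to 1 for FNRL and close to 0.5 for CpcC2, or log2 ratios of about 0 and −1. As a rough estimate, technical scatter will be 10 to 20%, perhaps a little more for the less abundant FNRL. The halving of CpcC2 in the second preparation should stand clearly outside that scatter, and FNRL should appear unchanged.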